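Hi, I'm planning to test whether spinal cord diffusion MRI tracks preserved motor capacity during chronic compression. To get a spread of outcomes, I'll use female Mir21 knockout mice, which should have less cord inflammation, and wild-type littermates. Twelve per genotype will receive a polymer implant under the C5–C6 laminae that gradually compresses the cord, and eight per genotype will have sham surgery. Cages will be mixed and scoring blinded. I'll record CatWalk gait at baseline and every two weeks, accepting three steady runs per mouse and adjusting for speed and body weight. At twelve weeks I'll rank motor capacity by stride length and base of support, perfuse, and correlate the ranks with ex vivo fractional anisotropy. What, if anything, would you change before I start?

Your correlation can only mean what you intend if the ranks reflect motor capacity, so let's follow a mouse through the measurement. It crosses a flat walkway at a pace it chooses, and you keep three steady runs. That tells you how it prefers to walk when little is demanded of it.

A mouse with a damaged cord may compensate well enough to produce ordinary strides, while one with good motor reserve may shorten its steps because of discomfort or altered sensation. A wider stance can mean either instability or successful compensation. Accepting only steady runs also removes the stumbles that reveal a limit, and may exclude the worst animals altogether. Adjusting for speed and weight cannot recover that information.

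The knockout makes this more pressing. Inflammation can influence pain as well as tissue survival, so the genotype might change walking style and capacity differently. That is a risk rather than a known result, but it could scramble your ranking, and you cannot retest after perfusion.

Several other worries are already covered. Littermates, mixed cages and blinding deal with background, housing and scorer bias. Baselines and shams of both genotypes should expose any inherent gait difference. Fixation alters diffusion, but uniform processing should preserve comparisons, and using only females limits generality without undermining the test. Twenty-four compressed mice can reveal a strong relationship, though probably not a subtle one.

I would make one change to the experiment, adding an accelerating rotarod and naming latency to fall at twelve weeks as the primary measure of capacity, with CatWalk retained to describe gait. Train the mice to stable performance before surgery, so learning does not masquerade as preservation. Then analyse the compressed animals with genotype and weight as covariates, so group differences alone cannot create the correlation. I am fairly confident this tests your question better, though whether anisotropy will track performance remains open.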